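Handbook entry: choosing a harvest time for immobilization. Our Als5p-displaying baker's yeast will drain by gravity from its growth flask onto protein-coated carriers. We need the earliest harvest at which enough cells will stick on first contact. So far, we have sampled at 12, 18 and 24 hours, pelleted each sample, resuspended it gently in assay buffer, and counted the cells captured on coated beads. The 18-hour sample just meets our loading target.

The samples were pelleted, but the cells loaded onto carriers will not be. Force activates Als5p, and one spin with resuspension can nearly double binding, so 18 hours may fall short.

1. Regrow the yeast in buffered medium suitable for both assay and loading, so that no exchange is needed.
2. At each time, pipette culture slowly onto beads without spinning or vortexing, to preserve its state.
3. Shake for a fixed ten minutes or less, because longer shaking also activates cells.
4. Choose the harvest from these counts, since they represent the cells you will load.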